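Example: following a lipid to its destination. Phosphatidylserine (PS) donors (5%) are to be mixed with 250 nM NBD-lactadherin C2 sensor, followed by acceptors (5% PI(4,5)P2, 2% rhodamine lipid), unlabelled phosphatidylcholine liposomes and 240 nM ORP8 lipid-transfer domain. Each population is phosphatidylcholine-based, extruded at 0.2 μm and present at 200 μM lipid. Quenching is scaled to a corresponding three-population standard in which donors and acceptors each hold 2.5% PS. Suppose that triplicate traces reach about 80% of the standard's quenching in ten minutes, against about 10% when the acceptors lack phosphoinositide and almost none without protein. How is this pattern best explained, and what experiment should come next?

The detail to notice is the third, unlabelled liposome population, which adds scattering and offers the sensor another surface. To distort the result, it would have to affect the samples differently from the standard. However, the standard contains the same liposomes at the same concentration, so these effects are already included in the scale. Lactadherin C2 also binds pure phosphatidylcholine poorly, and neither effect could explain quenching that requires both ORP8 and phosphoinositide. The 80% can be taken as read.

Quenching requires the sensor to reach rhodamine-bearing membranes, so PS has been delivered preferentially to the PI(4,5)P2 acceptors, despite an equal amount of competing membrane. Of about 5 μM accessible PS, the standard represents 2.5 μM transferred. Assuming an approximately linear response, roughly 2 μM has arrived, or about eight molecules per ORP8, which implies repeated cycles.

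The best explanation is counter-exchange. ORP8 releases PS where it can pick up PI(4,5)P2, then carries that lipid back to the donors. Without a counter-ligand, unloading is slow, giving the 10% signal.

The next experiment should follow the return leg, since PI(4,5)P2 could also help simply by recruiting the protein. Use the same mixture with an NBD-labelled phospholipase C-δ1 PH sensor, comparing donors with and without PS. Exchange predicts that fluorescence will rise as PI(4,5)P2 leaves the rhodamine acceptors, faster when PS is present and in amounts comparable to the PS delivered.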